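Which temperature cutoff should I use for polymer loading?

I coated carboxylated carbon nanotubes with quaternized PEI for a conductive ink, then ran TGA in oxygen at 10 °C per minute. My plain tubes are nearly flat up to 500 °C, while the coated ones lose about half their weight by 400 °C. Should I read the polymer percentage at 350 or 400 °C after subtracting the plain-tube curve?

Best answer: Neither is safe. The coating appears to make the tubes themselves burn early, which your plain-tube curve cannot capture. You could report double or triple the real loading.

Wash and dry your product, then order CHN analysis on it, the plain tubes and your actual quaternized PEI. Put the nitrogen mass percentages into polymer wt% = 100 × (N_coated − N_plain)/(N_polymer − N_plain).

Evidence covers only a few coatings, so test yours. If your blank-corrected loss is far above this figure, you were probably weighing burnt nanotubes as polymer.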